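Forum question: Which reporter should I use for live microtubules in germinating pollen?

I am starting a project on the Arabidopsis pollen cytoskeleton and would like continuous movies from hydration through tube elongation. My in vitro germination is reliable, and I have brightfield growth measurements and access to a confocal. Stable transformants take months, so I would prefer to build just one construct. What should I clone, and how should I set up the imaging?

Best answer: A microtubule shows up in a movie only when the label on it outshines the surrounding cytoplasm. Tagged tubulin manages that in somatic cells, but in Arabidopsis grains it mostly gives a haze, hiding arrays that antibodies detect. Pollen isoforms, native promoters and matching mutant backgrounds do not cure this, and a stronger promoter is unlikely to. Nobody has established why. EB1 fusions are no rescue, as they end up cytoplasmic or nuclear.

Clone the MAP4 microtubule-binding domain (MBD), which labels both stages.

1. Check where your MBD comes from. The conventional domain is mammalian, although the pollen version has been described as Arabidopsis-derived.
2. Assemble LAT52::mCherry-MBD in pCAMBIA1300, keeping the fluorophore N-terminal, and transform wild-type plants.
3. If needed, add Lifeact-mEGFP for actin or H2B-GFP for the vegetative nucleus. With a red partner, use mEGFP-MBD.
4. Pick a medium-brightness line with filaments in grains as well as tubes, and breed it to homozygosity.
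5. Compare each stage with anti-β-tubulin immunofluorescence of wild type, discarding lines with extra bundles.
6. Measure germination, elongation rate and fertility, which should be normal. This cannot replace staining, because tubes grow almost normally without microtubules.
7. Confirm that 1.5 μM oryzalin removes the filaments in about 15 minutes.
8. Start recording dry pollen in a humid dish, then add germination medium with 0.5% agarose.

Dry grains normally look diffuse. Within a minute or two, expect faint filaments around the vegetative nucleus and sperm cells, followed by a central cage. Growing tubes should have long shank bundles, short subapical filaments and an almost empty tip.

Labs have had mixed experiences, and MBD may favour certain microtubules or alter their dynamics, so let step 5 decide whether you trust your line. In tubes only, mScarlet-TUB4 or mScarlet-TUB9 provides another check.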